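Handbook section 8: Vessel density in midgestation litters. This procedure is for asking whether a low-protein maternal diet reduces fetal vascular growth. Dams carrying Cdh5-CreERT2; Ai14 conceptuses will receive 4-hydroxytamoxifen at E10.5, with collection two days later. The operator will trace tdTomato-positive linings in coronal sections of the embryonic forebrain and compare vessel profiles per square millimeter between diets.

1. Confirm the tissue on the slide. In the placental labyrinth, this driver and schedule also label trophoblast bordering maternal blood, so fetal vessels there must be defined by Endomucin. The forebrain contains no trophoblast, and its red linings can be read as vessels in the usual way. No MCT1 trophoblast stain is needed.

2. Set the imaging threshold against a pulsed Cre-negative littermate. Any signal in that embryo is background or reporter leak and should not count as driver activity.

3. Check that vessels are well labeled in both diet groups, because poor induction could resemble sparse vasculature.

4. Select matching forebrain levels and code the slides. Vessel density varies by region, and coding keeps the operator's expectations out of the count.

5. Trace the red vessel walls, leaving out free round cells, since the driver can also mark blood cells.

6. Divide the number of tdTomato-lined profiles by the tissue area. Average within each litter, because the diet is given to the dam, and compare the groups on those values.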